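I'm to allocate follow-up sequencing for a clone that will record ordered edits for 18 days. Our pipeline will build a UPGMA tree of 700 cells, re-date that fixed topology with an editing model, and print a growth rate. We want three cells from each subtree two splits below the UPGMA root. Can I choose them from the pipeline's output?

An uncertain structure is being locked here, so its errors will land in whatever remains adjustable. It's like fitting a flattening polymer film with sliding forbidden, and getting too low a viscosity. In lineage trees the dates take the strain: re-dating fixed UPGMA can more than double growth, probably by pulling divisions early. A growth estimate would call for joint inference or plain rescaling, with sampling estimated and the implied population checked.

But my groups are defined by branching order alone. Re-dating leaves every cell in its UPGMA subtree, however wrong the dates become, and the rate never enters my choice. I'll run the pipeline unchanged and take three cells from each subtree.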